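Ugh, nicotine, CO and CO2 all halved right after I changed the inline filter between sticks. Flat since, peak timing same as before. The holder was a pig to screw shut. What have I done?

You've almost certainly left a leak at the filter holder, and the pump is pulling in room air. Nicotine, CO and CO2 all falling by the same factor means dilution, since a filter wouldn't absorb the two gases. Given the fight to close it, my bet is a pinched or displaced O-ring, followed by a crossed thread, then a filter that is off-centre, too thick or two stuck together.

Stop the pump, let the holder cool if it's heated, and open it up. Look for a nicked or flattened seal, scraps of old filter on the seat, and a support screen that isn't lying flat. Fit one fresh filter and replace the O-ring if it's marked, using one rated for the temperature. Turn the cap backwards until you feel the thread drop into place, then screw it forwards. It should run easily until it meets the seal. If it binds even when empty, the thread is damaged and you need the spare holder, as more force will only make it worse.

Before using another stick, cap the inlet and briefly draw a gentle vacuum. The flow should fall to essentially zero, and the vacuum should hold with the pump isolated. Alternatively, feed CO check gas in at the sampling inlet at atmospheric pressure, with the excess vented, because pressurising the line can hide an inward leak. If it still reads low, bypass the holder, using check gas only. A correct reading then convicts the holder, while a low one points to a neighbouring fitting that you twisted during the struggle. Once it passes, run one stick to confirm that all three are back.

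Flag everything since the filter change and rerun those sticks. Doubling the numbers isn't defensible, because the leak may also have reduced the puff drawn through the stick, depending on your plumbing. The earlier results should be fine, and a quick capped-inlet test after each filter change will catch this next time.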